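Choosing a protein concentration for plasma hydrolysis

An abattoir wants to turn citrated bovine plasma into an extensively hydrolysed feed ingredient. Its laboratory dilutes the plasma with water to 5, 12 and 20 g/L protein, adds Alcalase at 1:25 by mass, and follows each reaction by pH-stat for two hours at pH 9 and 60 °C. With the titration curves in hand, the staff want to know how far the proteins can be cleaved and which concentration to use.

Even at 5 g/L, expect plasma's small solutes to suppress measured hydrolysis by about a third. Dilution leaves their ratio to enzyme unchanged, and the weakest mixture does not show what the proteins can reach.

Dialyse the plasma cold against distilled water through a 14 kDa membrane, changing the water until its conductivity stays near 1 µS/cm. Remeasure protein, which dialysis alters, and calculate dilutions and enzyme doses afresh. Repeat the series beside untreated plasma, since evidence across sources is limited. A trend that disappears should not be attributed to protein concentration.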